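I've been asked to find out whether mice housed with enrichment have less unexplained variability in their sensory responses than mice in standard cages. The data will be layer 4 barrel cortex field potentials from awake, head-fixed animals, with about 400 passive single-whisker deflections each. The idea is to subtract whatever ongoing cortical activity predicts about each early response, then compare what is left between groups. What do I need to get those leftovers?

First I must choose the synchronization band separately for each recording, because every residual depends on it. In awake mouse barrel cortex, the customary ratio of 1–5 Hz to 1–50 Hz power misses predictable variation, and a tuned numerator explains about half again as much held-out variance. With the customary band, I would be counting some state-driven variation as unexplained.

I'll put 30% of trials aside and use one channel near layer 4. One predictor will be activation, the mean over the final 10 ms before deflection minus the mean from −1000 to −200 ms. The other will be power from 1 Hz to a cutoff, divided by 1–50 Hz power, in the preceding 2 s. Five-fold cross-validation will pick the cutoff from 5–40 Hz, and I expect something near 27 Hz.

A Gaussian-kernel support vector machine can then predict quintile means for two principal components of the onset-subtracted, 25-ms response. Most variability will still remain. I'll subtract the tuned predictions on the set-aside trials only, compute one residual variance per mouse, and compare those between housing groups.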